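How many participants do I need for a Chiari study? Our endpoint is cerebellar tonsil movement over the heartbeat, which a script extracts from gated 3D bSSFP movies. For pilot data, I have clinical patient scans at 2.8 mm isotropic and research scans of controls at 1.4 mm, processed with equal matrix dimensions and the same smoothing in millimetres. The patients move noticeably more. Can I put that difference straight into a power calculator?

Your patients' voxels are twice as wide as your controls', so that effect size could leave you underpowered. Above about 1.8 mm, phase-based optical flow can exaggerate movement despite your matched processing. Such scripts infer displacement from brightness, and fluctuating mixtures of tissue and fluid may masquerade as motion. Support for this is qualitative, with no established correction. Collect pilot patients at 1.4 mm and calculate your sample size from those. To see whether the clinical scans are usable, image a volunteer twice per protocol and compare the protocol difference with repeatability.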